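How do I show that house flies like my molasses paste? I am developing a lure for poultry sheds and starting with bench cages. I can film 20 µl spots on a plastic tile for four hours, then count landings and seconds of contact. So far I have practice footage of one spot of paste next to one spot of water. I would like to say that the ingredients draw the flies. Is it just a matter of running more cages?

**Best answer:** Most people would replicate paste against water, but water can set the bar too low. Flies may visit and linger on any moist, raised blob, even one without food value.

Pair your paste with an equal volume of plain agar, trying 1–2% and checking that it lasts four hours. Randomise sides and compare landings and contact time within cages. Crediting the ingredients requires beating agar.

The evidence comes from one fruit fly strain, so also run cages of agar against water to see how strongly house flies respond to the blank itself.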